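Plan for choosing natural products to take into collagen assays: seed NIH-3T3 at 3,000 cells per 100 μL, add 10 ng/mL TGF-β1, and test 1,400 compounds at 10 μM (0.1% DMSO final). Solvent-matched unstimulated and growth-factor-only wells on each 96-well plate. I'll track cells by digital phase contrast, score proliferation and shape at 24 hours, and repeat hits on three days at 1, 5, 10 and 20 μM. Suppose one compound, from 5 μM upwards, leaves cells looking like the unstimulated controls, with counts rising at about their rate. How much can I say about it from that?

My first thought is whether poisoning could mimic this, since sick cells can fail both to multiply and to change shape. But toxicity strong enough to prevent activation should also give stalled counts, rounding or detachment. These cells look normal and multiply at about the unstimulated rate from 5 to 20 μM. Partial growth inhibition might happen to cancel a TGF-β1 boost at one dose, but hardly across a fourfold range while also preserving normal shape. Toxicity is therefore an unlikely explanation over these 24 hours.

Next I ask what the imaging relies on. Digital phase contrast works best on flat, adherent, separable cells, and the scoring needs a visible response to stimulation. NIH-3T3 at 3,000 per well should still be subconfluent, and the controls on each plate establish that response, with solvent matched. The material suits the method. Shape and number do not measure matrix production, though, which limits the claim without undermining the selection.

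So, if the repeat days agree, I can say that the compound prevents the TGF-β1-induced changes in morphology and proliferation in NIH-3T3 at 5–20 μM, without evident cytotoxicity or suppression of basal growth over 24 hours. That is consistent with inhibition of fibroblast activation, with the effect emerging somewhere between 1 and 5 μM. I can't yet name a target, claim reversal of established activation or call it anti-fibrotic. I would take it into the collagen assays as a good hit, starting at 5 and 10 μM.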